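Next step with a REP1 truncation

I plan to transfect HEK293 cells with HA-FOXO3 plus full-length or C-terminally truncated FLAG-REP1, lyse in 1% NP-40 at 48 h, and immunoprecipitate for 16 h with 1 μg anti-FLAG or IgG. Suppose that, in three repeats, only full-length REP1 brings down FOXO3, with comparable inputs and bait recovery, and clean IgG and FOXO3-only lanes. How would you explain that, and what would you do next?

My first question is whether the truncated protein has lost a binding surface or simply lost its shape. Comparable inputs and bait recovery exclude poor expression or capture, but FLAG pulls down misfolded protein too. REP1's core is assembled from distant parts of its sequence, so this matters for a deep deletion and much less for trimming the flexible tail.

I also wonder about association after lysis, since 16 hours gives overexpressed proteins time to meet. That could increase the yield, but both baits get the same opportunity, so it wouldn't explain their difference. The clean IgG and FOXO3-only lanes make sticking to beads or antibody unlikely.

I would conclude that the deleted region is required for REP1 to associate with FOXO3 under these conditions, most simply because it supplies or supports a binding surface, although the contact could be indirect. Next I would test whether the C-terminal fragment alone, on a soluble carrier, brings down FOXO3, then narrow the site with smaller deletions, checking folding through retained Rab binding. I would follow that with a reciprocal endogenous immunoprecipitation, and use purified proteins to test for direct binding.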